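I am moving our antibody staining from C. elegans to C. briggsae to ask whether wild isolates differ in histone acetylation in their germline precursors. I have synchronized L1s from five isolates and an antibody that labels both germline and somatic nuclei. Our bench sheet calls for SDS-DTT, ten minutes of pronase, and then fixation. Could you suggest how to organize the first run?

Replace the ten minutes with a visible stopping point. Even C. elegans strains range from 7 to 30 minutes, and an occasional one resists longer. A shared time could leave one isolate impermeable, and apparently short of acetylation, while destroying another. Those timings come from one laboratory and may not transfer to C. briggsae, so pilot all five isolates.

1. Match the pellets at about 5 µL. Give them exactly 2 minutes in SDS-DTT, dilute, and wash five times in egg buffer.
2. Add 100 µL of 15 mg/mL pronase E at room temperature, passing each suspension through a 25-gauge needle a few times per minute.
3. Examine 1–2 µL from every tube every few minutes. **Stop each tube when fragments and single cells start increasing**, using 900 µL L-15 with fetal bovine serum.
4. Note the time, wash twice, and fix.

Confirm in the pilot that this endpoint gives stained somatic nuclei and leaves cells beside their neighbors. An isolate that stays intact and unstained tells you nothing about acetylation.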